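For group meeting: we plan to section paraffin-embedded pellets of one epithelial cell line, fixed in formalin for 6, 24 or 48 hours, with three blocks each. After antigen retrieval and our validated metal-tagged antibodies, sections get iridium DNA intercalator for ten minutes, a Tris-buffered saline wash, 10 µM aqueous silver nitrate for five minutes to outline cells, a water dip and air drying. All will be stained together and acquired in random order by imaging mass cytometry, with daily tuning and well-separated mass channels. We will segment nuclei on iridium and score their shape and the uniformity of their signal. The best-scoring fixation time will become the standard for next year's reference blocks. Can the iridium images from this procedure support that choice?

Your images will record how much iridium remains in each roughly one-micron spot when the slide is ablated. That reflects nuclear preservation only if the label gets in and stays put through the later steps.

Staining together, random acquisition order and daily tuning deal with batch effects and drift. The pixels are coarse, but adequate for gross shape and patchiness in a single cell line. Fixation may change how well iridium enters after retrieval, but that is part of the performance you want to compare. Silver at masses 107 and 109 won't be mistaken for iridium at 191 and 193, and neither will its oxides or argides.

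Separate channels don't prevent chemical interference on the slide, though. Silver comes after iridium, with no fixation step between them to secure the label. Silver ions bind DNA bases strongly and alter the helix, so they could displace or redistribute an intercalator. Is 10 µM too little to matter? A 100 µl drop holds one nanomole of silver, while a section with 100,000 nuclear profiles at about 3 pg each holds roughly one nanomole of nucleotides. The amounts are comparable, and small ions can cross a section well within five minutes.

Chloride carried over from the Tris-buffered saline could tie up much of that silver. However, the protection would depend on how each slide drained, and it could leave silver chloride deposits that a water dip won't reliably remove. It therefore gives you no assurance that exposure is negligible or even.

Would any disturbance at least be equal across groups? You can't assume so, because crosslinking affects how accessible the DNA is. Patchy or eroded iridium staining would look like poor preservation and would affect both of your scores, since the same signal defines the outlines. The winning time could then be the one that best withstands silver, and all three blocks would agree. I don't know that this happens in your sections, but nothing in the design would reveal it, and antibody validation doesn't address it.

I wouldn't set next year's standard from the procedure as written. Your nuclear scores don't need cell outlines, so omit the silver from this comparison, go from iridium through the washes to air drying, and choose the fixation time from those images.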